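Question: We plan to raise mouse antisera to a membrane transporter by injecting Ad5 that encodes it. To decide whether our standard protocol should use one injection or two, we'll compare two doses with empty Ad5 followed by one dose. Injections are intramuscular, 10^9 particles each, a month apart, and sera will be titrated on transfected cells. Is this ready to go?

Best answer: Your stand-in for a single injection has already encountered the delivery system. Such an encounter can leave immunity that obstructs the next dose, so the group stops representing a first-time recipient.

Mice previously given Ad5 usually make less antibody, sometimes none, against a protein it later encodes, and CD8 responses suffer too. Your design will probably flatter the two-dose protocol and could commit you to needless injections. Labs do get conflicting results, and antibodies to Friend virus antigens can even rise, for no known reason, so check with your transporter.

Empty Ad5 is an active treatment. Add mice given buffer and then vaccine on the same schedule, and base your decision on how far two doses exceed them in mean log titer. Include buffer-only mice for background. Keep your empty-vector group, and compare it with buffer then vaccine using a two-sided test and confidence interval. If you later care about T cells or protection, repeat that comparison for each.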